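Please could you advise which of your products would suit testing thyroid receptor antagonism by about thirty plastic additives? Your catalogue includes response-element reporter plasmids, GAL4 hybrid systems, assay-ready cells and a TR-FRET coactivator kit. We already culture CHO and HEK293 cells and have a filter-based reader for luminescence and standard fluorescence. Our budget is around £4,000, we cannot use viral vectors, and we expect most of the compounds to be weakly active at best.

I would choose the GAL4 hybrid system with the thyroid receptor beta ligand-binding domain, transiently transfected into your HEK293 cells with a UAS firefly reporter and a Renilla control. It needs no virus, suits your reader and has little interference from endogenous receptors. Thirty compounds should be feasible within £4,000, but get a quote that includes detection and transfection reagents, and allow for stripped serum and the chemicals themselves.

Use white 96-well plates and medium with charcoal-stripped serum, since ordinary serum contains thyroid hormone. Run a T3 curve first, then screen against roughly its EC50, often around 1 nM, because excess T3 hides weak antagonists. Test six to eight concentrations in triplicate, up to 30 to 100 µM where solubility allows, with DMSO constant at 0.1 to 0.2%, and read after about 24 hours. Include a reference antagonist such as NH-3. One pass will take roughly ten plates, so budget for three runs.

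Your main risk is mistaking toxicity or luciferase inhibition for weak antagonism. Run a resazurin viability assay alongside, distrust concentrations that reduce viability by more than about 20%, and counterscreen hits against constitutively expressed firefly luciferase. Retest them at saturating T3 too, which should weaken competitive inhibition. Keep stocks in glass and include a solvent handling blank, as labware can leach additives.

Spend any remainder on a DR4 response-element reporter with full-length receptor to confirm hits. This would be the better primary assay if you also want effects involving RXR partnership or DNA binding. Assay-ready cells are worthwhile if time matters more than cost, but repeats could exhaust your budget, and you should check whether they were made with viral vectors. I would skip the TR-FRET kit, because it requires time-resolved detection that standard fluorescence readers lack.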